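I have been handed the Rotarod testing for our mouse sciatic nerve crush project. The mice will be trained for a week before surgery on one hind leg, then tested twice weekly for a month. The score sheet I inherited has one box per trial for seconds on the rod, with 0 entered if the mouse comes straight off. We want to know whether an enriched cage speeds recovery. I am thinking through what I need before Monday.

That box cannot distinguish a mouse that can't stay on from one that won't, and false zeros would add scatter and dilute any cage effect. The forelimbs are intact, so I will define an attempt now as grasping and trying to stay on, and record it blind, before latency. Trying and failing scores 0 s. A non-attempt gets rest, pain and grip checks, and two retries, then a blank latency. I will average attempted trials, report refusals by group, and rerun with refusals as zeros. My criterion is unvalidated, so a colleague will independently code the videos.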